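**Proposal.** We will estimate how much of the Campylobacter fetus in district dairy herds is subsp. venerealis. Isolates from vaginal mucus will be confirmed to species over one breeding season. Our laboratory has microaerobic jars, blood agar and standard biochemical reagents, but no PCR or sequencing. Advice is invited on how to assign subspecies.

**Review.** You'll have to turn a graded trait into two categories. A dividing line based on typical specimens tends to cut off the unusual ones, just as accepting only receptor models with the familiar drug pose can eliminate the best model for screening.

Here the customary line is growth on 1% glycine, and losing tolerant strains would probably depress your estimate. Venerealis, including biovar intermedius, can withstand 1.1%, so the customary plate cannot establish subsp. fetus.

Please specify duplicate plates spanning that limit, such as 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, plus H2S and selenite tests. Verify the cutoff locally with genetically typed fetus, venerealis and intermedius. Budget for referring presumptive venerealis, and count an isolate as presumptive fetus only when it grows above 1.1%.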